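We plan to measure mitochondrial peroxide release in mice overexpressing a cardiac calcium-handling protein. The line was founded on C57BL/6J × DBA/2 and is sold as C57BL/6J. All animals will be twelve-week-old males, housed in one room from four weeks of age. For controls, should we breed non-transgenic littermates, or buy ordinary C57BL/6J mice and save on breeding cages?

Best answer: Shipping stress is the obvious objection to buying, but eight weeks in your room allows ample acclimation. The harder issue is matching a hybrid-derived line to an inbred strain by name alone. Stretches of the second founder's genome can outlast many backcrosses, leaving groups different in more than the intended gene.

Your purchased controls would lack NNT, which supports mitochondrial peroxide removal. Your transgenics might retain functional Nnt from DBA/2. If that lowered their peroxide release, the transgene would look protective when it wasn't.

Use littermates, and genotype them as well as the transgenics. I can only suspect the problem in your line, but Jackson-derived K18-hACE2 mice, also called C57BL/6J, can carry intact Nnt, probably from their mixed founding. Even backcrossed colonies of those mice need not be uniform, so shared parents are no guarantee. Run a PCR for both Nnt alleles on every animal's ear-punch DNA before calling any of them deficient. Match the groups by genotype, or include it as a covariate. You can stop individual testing once both parents are verified homozygotes.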